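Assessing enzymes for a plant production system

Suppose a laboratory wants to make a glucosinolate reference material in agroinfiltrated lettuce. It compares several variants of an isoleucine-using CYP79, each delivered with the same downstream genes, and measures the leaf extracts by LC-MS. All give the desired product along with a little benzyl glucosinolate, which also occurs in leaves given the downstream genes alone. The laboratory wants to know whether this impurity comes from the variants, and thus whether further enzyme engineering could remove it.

A blank can be subtracted only if its signal persists in the sample. A living host offers no such guarantee, because its background glucosinolates can vanish when an active CYP79 is introduced. An impurity that matches the blank may therefore come wholly from the variant. Subtraction would blame the lettuce, and replication would only make that mistaken answer more precise.

A sound design has two controls. One lacks a CYP79, and the other contains an active CYP79 that does not use phenylalanine, the precursor of benzyl glucosinolate. CYP79D2 is suitable. Keep downstream genes and individual strain doses identical, measure all products in every treatment, and present unsubtracted concentrations beside both controls and the detection limits.

Read the controls first. If the active control contains less benzyl glucosinolate, the background is not fixed. Subtraction is justified only when background proves stable, although it makes little difference to the abundant target product. For the impurity, use the variant mean M and the no-CYP79 mean B to set bounds:

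Lower bound = max(0, M − B), and upper bound = M.

These bounds exclude sampling error and assume that the variant does not stimulate host production.

A significant excess over B supports phenylalanine use, while equality settles nothing. However, if a productive variant keeps the impurity and an equally active control loses it, weak side activity is indicated. Verify this by supplying microsomes with phenylalanine alone and measuring the oxime.

Apparent selectivity also reflects the partner enzymes. Compare the aliphatic and aromatic core pathways before ranking variants or declaring one clean, and examine chain elongation genes in a treatment of their own. Each profile describes one host with one pathway.

Suppression is known only from a few observations with strong enzymes in Nicotiana benthamiana, and competition is an untested explanation. The paired controls show whether it occurs in lettuce. Since weaker variants may suppress less, the active control must never become a substitute blank.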